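A fragment of the protein AKAP9 can pull the normal protein off a neuron's Golgi apparatus. It suits brief experiments, but over days it reduces survival, possibly by accumulating, and dead neurons get scored as failing to regrow axons.

A vector that makes a nerve pathway produce a lethal protein can also mislead. The protein appears in downstream neurons as though transferred, although dying terminals possibly just release vector. Both readouts confuse damage with a specific process.

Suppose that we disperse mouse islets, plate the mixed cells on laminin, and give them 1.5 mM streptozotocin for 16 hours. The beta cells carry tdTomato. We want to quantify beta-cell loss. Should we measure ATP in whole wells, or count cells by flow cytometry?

A strong treatment is being paired with a claim about one target. Any wider injury can enter the measurement under that target's name.

- The fragment and vector correspond to streptozotocin.
- Unintended damage corresponds to non-beta death.
- False regrowth failure or spread corresponds to lost ATP attributed wholly to beta cells.

Choose cytometry. In intact islets, 1 mM is beta-selective over 16 hours, but 1.5 mM kills nearly all cells. Whether that reflects direct toxicity or islet collapse is unknown, so dispersed cells need their own test. Compare vehicle, 0.5, 1.0 and 1.5 mM, collecting floating cells and adding a viability dye. Type only living cells, since dying ones lose tdTomato, and express each type as a percentage of all cells. If both fall below vehicle, lower the dose.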